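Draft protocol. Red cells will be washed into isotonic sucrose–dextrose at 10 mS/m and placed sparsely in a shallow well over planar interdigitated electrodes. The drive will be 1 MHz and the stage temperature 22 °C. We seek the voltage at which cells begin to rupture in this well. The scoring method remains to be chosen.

Comments. Osmotic bursting in so little salt is no concern, because the sugars keep the medium isotonic.

Watching stationary targets can mislead when an uneven field expels them from its strongest regions. In saline, negative dielectrophoresis does this, lodging cells on the electrode centres and inflating the apparent threshold. But that needs cells to be less polarisable than their medium. At 10 mS/m and 1 MHz, intact red cells are more polarisable, so they are attracted to the edges, where the field is highest. Direct observation is appropriate.

1. Let the cells settle, and focus on the electrodes.
2. Film a short exposure of fixed length.
3. Increase by 1 V, using fresh cells each time.
4. Record the first voltage that produces ghosts, along with the conductivity and exposure time.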